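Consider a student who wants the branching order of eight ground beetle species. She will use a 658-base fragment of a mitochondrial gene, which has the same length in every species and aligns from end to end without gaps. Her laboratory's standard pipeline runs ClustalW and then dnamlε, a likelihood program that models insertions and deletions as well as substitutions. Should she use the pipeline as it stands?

The choice of gap treatment matters when an aligner places gaps and a tree program then draws evidence from them. For small trees of simulated DNA, ClustalW makes enough errors to cost dnamlε its whole advantage in branching order, even when sequences are about 94% identical and gaps are few and short. The default for topology from such alignments is therefore to treat gaps as missing data. The indel model remains useful when relative branch lengths matter and indels are mostly single bases.

The beetle alignment, however, has a base from every species in all 658 columns. There are no gaps for the program to misread, and an instruction to treat gaps as missing would leave every character unchanged. The evidence for the branching order comes from substitutions in either case, and on ungapped data the two approaches recover topology equally well. Changing programs, or running simulations to choose between gap treatments, would take time without improving her answer.

The student should run the standard pipeline on her eight fragments.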